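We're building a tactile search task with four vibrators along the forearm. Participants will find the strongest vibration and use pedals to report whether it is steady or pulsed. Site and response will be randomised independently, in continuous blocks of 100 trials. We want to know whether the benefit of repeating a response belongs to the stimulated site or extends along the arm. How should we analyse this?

With continuous blocks, every response has many predecessors, so your question contains a choice about how far back to look. An aftereffect needn't have the same boundaries at every age, and checking only the freshest can give an answer that fails for the rest.

Sparse visual search offers a tentative warning. There, response priming can seem entirely site-bound one trial back, yet show up at other sites from two or more trials back. With the cause unknown, I can't say that touch does likewise. If it does, comparing neighbouring trials alone would make the benefit seem more local than it is.

To find out, measure specificity lag by lag. Code response matches and distances between target sites for about eight lags, before discarding trials. Fit response match, site category and their interaction for all lags in a mixed regression, letting effects vary by participant. Test the other-site benefit at lag one and across an older window chosen beforehand, then test the difference. Delayed transfer should make the older benefit the larger.

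Then let the influence of past responses decay over trials, and try three versions: equal along the arm, limited to one site, and declining with distance. Rank them by AIC, and see whether the best reproduces the lag profile in blocks that you kept out of the fitting.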